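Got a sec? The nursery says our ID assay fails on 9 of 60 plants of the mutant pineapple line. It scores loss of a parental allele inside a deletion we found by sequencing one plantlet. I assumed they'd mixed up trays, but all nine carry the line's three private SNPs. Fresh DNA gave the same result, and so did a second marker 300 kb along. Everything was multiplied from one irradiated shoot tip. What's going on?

Most likely the shoot tip was a chimera, and those nine still contain some cells without the deletion. Their mutant cells supply the private SNPs, while normal cells, perhaps just the epidermis, supply the allele that your assay needs to be absent. Both markers would then fail together.

The other good possibility is that the nine lack the deletion entirely. If the SNPs were already in the source plant, or the deletion arose later in culture, propagation could have separated two sublines that share the SNPs.

To tell which, design a PCR across the deletion junction from your sequence data. Run the nine, a few passing plants and the parent. A junction band alongside the retained allele means chimerism, while no band in either leaf or root points to a subline without the deletion. Roots arise from inner tissue, so trying your existing assay on them may reveal a layer difference today. If you can't resolve the junction, use ddPCR to look for copy number between one and two.

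For identity, switch to the SNPs, after checking that they're absent from the source stock, and add the junction PCR. Scoring something present tolerates mixed tissue much better. Hold the nine back from multiplication until you've checked their trait, and see whether they trace to one subculture.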